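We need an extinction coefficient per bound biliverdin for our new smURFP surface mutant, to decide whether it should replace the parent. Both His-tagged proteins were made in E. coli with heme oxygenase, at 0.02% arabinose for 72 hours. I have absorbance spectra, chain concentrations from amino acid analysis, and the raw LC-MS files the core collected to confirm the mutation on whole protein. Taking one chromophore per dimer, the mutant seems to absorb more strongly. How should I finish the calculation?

Your denominator needs measuring first. One chromophore per dimer is not a fixed property of smURFP. At your induction level, expect only about one chain in five to carry biliverdin, probably because the cells cannot supply it fast enough. That would make your coefficients two to three times too low. A mutant that merely expresses more slowly could also load better and appear to be the stronger absorber.

1. Reopen the core's files and confirm that the runs were denaturing. Sum over the elution of both the bare chain (apo) and the form about 583 Da heavier (holo), then deconvolute.
2. For each protein, take f = holo/(apo + holo). This treats the two forms as ionizing equally and counts only covalently attached pigment.
3. Calculate ε = A/(f × c × l), where A is the absorbance at the chromophore peak, c is the molar chain concentration and l is the path length in centimeters. Your present calculation silently sets f to 0.5.
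4. Remake both proteins at 0.002% arabinose. This is the largest improvement available, and it should load most of the parent's chains. Values above 0.5 are legitimate, since both sites can fill and a dimer averages 2f chromophores.
5. Bring these new batches close to saturation by shaking 40 µM protein with 400 µM biliverdin in PBS with 10% fetal bovine serum for 24 hours at 37 °C. It is not established that this would saturate your old batches.
6. Repurify on nickel resin, because leftover pigment and serum would distort both A and c. Measure f again, look for less apo signal and more absorbance per unit of protein, and recalculate ε.

The expected loading rests on sparse evidence, and your mutant may attach biliverdin differently, so use each sample's own f. Credit the mutant with stronger absorption only if the advantage survives this correction in independent preparations.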